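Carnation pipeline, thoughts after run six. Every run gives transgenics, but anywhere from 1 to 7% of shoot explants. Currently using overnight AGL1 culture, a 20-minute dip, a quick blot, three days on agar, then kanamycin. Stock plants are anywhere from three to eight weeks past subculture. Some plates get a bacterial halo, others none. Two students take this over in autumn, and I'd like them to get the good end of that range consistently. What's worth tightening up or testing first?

I'd fix stock plant age first, since three to eight weeks is a big spread in tissue competence. The patchy halos make bacterial load my second suspect.

- I'll use stocks four weeks past subculture, taking explants from the same position.
- I'll resuspend log-phase AGL1 at OD600 0.5 with 100 µM acetosyringone, keeping the 20-minute dip.
- I'll standardise blotting and co-cultivate for three days at 22°C, trying filter paper over the agar if halos persist.

My first test will compare four-week and eight-week stocks with one suspension, repeated over three runs. At 100 explants, 1% versus 7% could partly be chance, so I'll aim for 200 per treatment overall and check my six runs against stock age too.

Before autumn, each student should do a run alongside me from a photographed protocol.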